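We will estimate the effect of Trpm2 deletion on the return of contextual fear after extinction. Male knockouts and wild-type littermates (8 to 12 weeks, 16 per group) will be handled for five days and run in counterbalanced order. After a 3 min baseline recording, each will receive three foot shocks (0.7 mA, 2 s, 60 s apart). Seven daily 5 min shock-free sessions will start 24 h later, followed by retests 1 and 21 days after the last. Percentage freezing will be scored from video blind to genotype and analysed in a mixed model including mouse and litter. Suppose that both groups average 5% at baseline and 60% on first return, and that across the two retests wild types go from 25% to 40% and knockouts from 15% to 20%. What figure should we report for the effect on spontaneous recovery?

Spontaneous recovery is the rise in freezing with time after extinction, so I want the change within each group. Wild types gain 15 percentage points and knockouts gain 5. The 20-point gap at day 21 includes 10 points that were already there on day 1.

I wonder first whether the shocks, handling or chamber act differently on knockouts. TRPM2 has sensory roles, and a more active or less anxious mouse might freeze less for the same memory. Yet both groups freeze 5% at baseline and 60% on first return. The baseline is too near the floor to say much, but the matched 60% argues against a weaker shock experience or difficulty expressing freezing. A stable activity difference would also largely subtract out of the change, so it would have to emerge specifically over the retest interval, which seems unlikely.

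The first retest also does more than measure, since it is another shock-free exposure and adds some extinction. Both groups receive it, however, and one more session after seven is unlikely to create a 10-point difference.

Then I ask whether the knockouts' lower starting level makes the result an accident of scale. In proportional terms, wild types rise 1.6-fold and knockouts about 1.3-fold. As a share of the freezing lost during extinction, wild types regain 15 of 35 points, or 43%, and knockouts regain 5 of 45, or 11%. The direction holds either way, although these data cannot say whether deeper extinction is the reason for the smaller rebound.

I would report that deletion reduced spontaneous recovery by 10 percentage points of freezing, calculated as (20 − 15) − (40 − 25) = −10. That is the genotype-by-retest interaction, and I would give it with its confidence interval from the mixed model and the four group means.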